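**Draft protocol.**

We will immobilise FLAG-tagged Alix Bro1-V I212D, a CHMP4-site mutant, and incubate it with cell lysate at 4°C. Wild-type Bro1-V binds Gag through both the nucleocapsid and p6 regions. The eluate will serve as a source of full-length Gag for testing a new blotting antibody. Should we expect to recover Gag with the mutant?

**Comments.** A mutant with two possible attachments to its partner invites caution, because one can keep the complex together after the other fails. That misleads when recovery is taken as proof that both are intact. Indeed, I212D loses detectable nucleocapsid binding while retaining p6 binding, so its failure to inhibit particle release cannot be blamed on CHMP4 alone.

Your eluate, however, is only material for an antibody test. Gag captured through p6 is still full-length Gag, and you infer nothing about how it was held. Expect to recover it, and proceed normally.

1. Incubate the lysate with the loaded beads and with empty control beads.
2. Wash and elute as usual.
3. Blot input and eluates with an established Gag antibody and the new one.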